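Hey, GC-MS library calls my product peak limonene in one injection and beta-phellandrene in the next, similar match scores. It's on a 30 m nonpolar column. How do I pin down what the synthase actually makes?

Run authentic standards and look at the spectra yourself. Limonene and beta-phellandrene nearly coelute on nonpolar columns, both around retention index 1030 on a 5% phenyl phase, but their spectra are quite different. A flipping match therefore suggests a weak or contaminated spectrum, or a mixture of both, which is plausible for a terpene synthase.

- Start with the data you have. Subtract background and plot m/z 68, 93 and 136. Limonene has a strong 68, usually the base peak, with substantial 67 and 93. Beta-phellandrene is dominated by 93, with 77 and 91 and very little 68.
- Compare the front, apex and tail of the peak. If 68 and 93 peak at different times, you probably have two compounds. Dilute and reinject if the peak is overloaded, or lower the split if it's weak.
- Inject a limonene standard, then spike it into your sample at a similar concentration. A shoulder or second peak shows that your product is something else. A single peak is only supportive, so also compare the unspiked sample's 68 to 93 ratio with the standard's.
- For a firm answer, use a wax column, where limonene elutes slightly before beta-phellandrene and the two usually separate. Start at 40°C and ramp at 2 to 3°C/min through the monoterpenes. That slow ramp is also worth trying on your current column if you can't borrow one.

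Pure beta-phellandrene can be awkward to buy, but a well-characterised angelica seed oil makes a handy reference. Run an alkane series too, so you can compare retention indices with published values.

Include an empty-vector or no-enzyme control and a solvent blank. Limonene from citrus cleaners or someone's orange is a common contaminant, and variable background on top of real beta-phellandrene could explain your changing calls.

Matching a reference by spectrum and retention on both columns, with nothing in the controls, settles it. If you also need the enantiomer, use a chiral cyclodextrin column.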